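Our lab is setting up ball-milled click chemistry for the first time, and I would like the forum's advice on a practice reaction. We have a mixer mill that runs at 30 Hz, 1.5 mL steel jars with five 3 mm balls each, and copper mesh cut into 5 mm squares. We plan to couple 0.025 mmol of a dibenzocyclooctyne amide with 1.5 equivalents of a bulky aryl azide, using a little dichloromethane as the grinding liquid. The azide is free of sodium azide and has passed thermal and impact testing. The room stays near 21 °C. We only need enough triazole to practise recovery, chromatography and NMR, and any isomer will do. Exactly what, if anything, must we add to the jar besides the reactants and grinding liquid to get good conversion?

The copper mesh would have a job with a terminal alkyne, which reacts through a copper acetylide. Your dibenzocyclooctyne has no terminal hydrogen and cannot take that route. Its ring strain drives cycloaddition with azides at room temperature without a catalyst.

Could the bulky azide prevent that? Aryl azides can be slower than alkyl azides, but bulk is not necessarily a handicap, since flanking groups can twist the azide out of conjugation and even speed this reaction. You also have excess azide and a very high concentration.

In the jar, the small charge will probably form a film on the balls and walls. Dichloromethane should help the reactants mix, and although some may evaporate, milling keeps renewing contact. A solid grinding aid therefore has no clear job and would add a separation. The absence of sodium azide removes the usual route to diazidomethane from dichloromethane, and your testing addresses the concern about heat and impact on the organic azide.

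When you rinse out that film and concentrate it, any remaining reactants can keep coupling. Your NMR conversion may therefore include reaction outside the mill. That would matter for measuring a milling rate, but the triazole is equally useful for practice. The unsymmetrical alkyne can give two regioisomers, and slow conformational exchange may complicate their spectra, but you can use either isomer.

Add nothing besides the steel balls, and leave out the copper mesh. Mill the reactants with the dichloromethane at 30 Hz, starting with about an hour. I am confident that no catalyst is needed, and fairly confident of good conversion in that time, giving a mixture of triazoles with leftover azide to separate on your column.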